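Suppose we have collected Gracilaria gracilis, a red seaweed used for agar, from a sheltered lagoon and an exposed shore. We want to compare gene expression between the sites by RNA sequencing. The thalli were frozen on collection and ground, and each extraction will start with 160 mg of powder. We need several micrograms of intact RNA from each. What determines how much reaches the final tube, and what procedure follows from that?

Recovered RNA equals the RNA released, multiplied by the fraction escaping RNases, multiplied by the fraction surviving purification. In browns, phenolics and alginate probably shrink that last fraction on columns, which favours CTAB/LiCl. Agar-producing reds carry fewer interfering compounds despite their abundant polysaccharide, so CTAB's long handling and precipitation bring losses with little benefit. Therefore, inactivate RNases immediately in guanidine, clear the lysate, add an equal volume of ethanol, and purify on a silica column. Expect roughly fourfold more RNA or better, generally more intact. Few species support this, so confirm it with triplicate extractions.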